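A fluorescent sensor fixed in positively charged protein fibres should light up when its missing peptide is supplied. If stripped of that peptide and refolded in low salt, it stays dark, probably because negative charges around the empty pocket cling to the fibre.

Cotton used to collect salmon skin mucus causes a different disappointment. The liquid spun out of it is short of both antibody and the immune protein C5, probably because they remain on the threads. In each case, a material meant only to hold the sample appears to bind part of it.

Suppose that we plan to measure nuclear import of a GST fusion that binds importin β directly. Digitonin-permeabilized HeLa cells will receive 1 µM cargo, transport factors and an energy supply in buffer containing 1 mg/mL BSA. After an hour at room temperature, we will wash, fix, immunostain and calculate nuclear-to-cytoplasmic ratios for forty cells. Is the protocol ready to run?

The denominator is measured on a porous solid that has been soaked in dilute protein. Such solids offer so many weak contacts that molecules can stay attached through a wash. Here the cell's cytoplasmic remnants correspond to the fibres and the cotton. The mucus assay reads low because it measures the liquid, whereas we image the solid, which reads high. If retained cargo doubles the cytoplasmic signal, the ratio halves and import looks poor.

The protocol needs an amendment, although we can neither swap the solid nor expect transport in molar salt. Add 0.01% Triton X-100 to the transport mix. This can suppress cargo sticking slightly better than 1% BSA, while nuclei still exclude antibodies and accumulate cargo. The planned BSA is only a tenth of that amount and may not suffice.

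Because the evidence is qualitative and narrow, compare no blocker, 1% BSA and Triton. After the full hour, stain for nuclear PARP without further permeabilization, using 0.25% Triton as a positive control. Adopt the cleanest condition whose nuclei remain unstained.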